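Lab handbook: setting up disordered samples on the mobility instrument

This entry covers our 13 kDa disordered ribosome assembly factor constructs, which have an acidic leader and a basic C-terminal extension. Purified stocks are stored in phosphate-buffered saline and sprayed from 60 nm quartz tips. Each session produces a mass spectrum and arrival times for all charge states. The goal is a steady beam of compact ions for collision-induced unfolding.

1. Check each construct's charge map. These steps assume that opposite regions attract. Like-charge repulsion or specific metal binding can reverse the response.

2. Exchange into 20 mM ammonium acetate and add no NaCl. This is the decisive step. The tips tolerate saline, but salt screens the attraction, yielding extended, highly charged ions despite any sodium adducts.

3. If solubility demands more buffer, use the smallest workable I = ½Σcᵢzᵢ² (c is concentration and z is charge). Count ammonium acetate, because it screens too.

4. Test Tris or phosphate separately, because buffer chemistry has effects beyond ionic strength.

5. Hold tip size and soft source settings constant, so that differences reflect the solution.

6. Add all area-normalised cross section profiles, weighted by charge-state intensity share, and compare replicate means and compact fractions. Individual states conceal redistribution.

7. Pick an abundant, low-charge precursor and confirm its mobility, since low charge does not guarantee compactness.

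8. Run one saltier sample and a folded control of similar mass, because this guidance rests on little evidence. Only the disordered construct should expand.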